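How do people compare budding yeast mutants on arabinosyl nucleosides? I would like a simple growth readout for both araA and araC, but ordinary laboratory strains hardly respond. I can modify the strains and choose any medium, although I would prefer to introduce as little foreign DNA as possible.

Express two human enzymes, adenosine kinase for araA and deoxycytidine kinase for araC. Use strains that can grow on defined medium without thiamine, adenine, uracil and leucine, and test them on it. Under those conditions enough drug gets in, and resistance mostly reflects failure to attach the first phosphate. Borrowing the transporter-plus-kinase design from DNA labelling therefore adds unnecessary transport while risking poor araA activation. The two kinases are known to suffice in W303. In another background, first check that they sensitise a Pol δ proofreading mutant.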